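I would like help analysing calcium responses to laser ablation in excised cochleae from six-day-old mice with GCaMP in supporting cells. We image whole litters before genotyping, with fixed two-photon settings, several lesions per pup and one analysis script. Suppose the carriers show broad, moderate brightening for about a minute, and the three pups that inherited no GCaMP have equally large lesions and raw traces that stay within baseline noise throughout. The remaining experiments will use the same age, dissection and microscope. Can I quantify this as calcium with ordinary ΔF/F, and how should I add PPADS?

Excised mouse cochlea can brighten under two-photon imaging even when it contains no indicator, both spontaneously and for about a minute after damage. That matters when a signal is dim or diffuse and the intrinsic change is appreciable beside it. Your three non-carriers answer that question. They match the carriers in age, lesions, settings and analysis, and their raw traces are flat. With that result, intrinsic brightening is negligible in your setup and the ordinary analysis is appropriate.

Start by correcting movement in each movie and excluding frames that contain the ablation flash. Confirm the expression pattern with GFP immunostaining, then draw your regions on a standard-deviation projection. Keep distinct cells and broad patches as separate traces, so that you can describe each.

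For every region, take the mean fluorescence before ablation as F0 and calculate ΔF/F = (F − F0)/F0. Choose a stretch of baseline without spontaneous events. Extract the peak, time to peak and duration by the same rules throughout, and remember that lesions from one pup are repeated measurements of that animal.

Test PPADS within each cochlea, because pooling across animals can hide its effect. Make one lesion without drug. Then apply 100 µM PPADS and make another at a fresh site tens of microns apical to the first. In other cochleae, make both lesions without drug, with the same spacing and delay. Compare the change from first to second lesion between the two sets, which separates the drug's effect from that of order and position. You will need to budget two lesions per cochlea.

You would need to look at non-carriers again if you changed the optics, age or preparation. Since you are keeping all three, there is no need for an indicator-free arm in each treatment. Go ahead with ΔF/F and report the responses as calcium.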